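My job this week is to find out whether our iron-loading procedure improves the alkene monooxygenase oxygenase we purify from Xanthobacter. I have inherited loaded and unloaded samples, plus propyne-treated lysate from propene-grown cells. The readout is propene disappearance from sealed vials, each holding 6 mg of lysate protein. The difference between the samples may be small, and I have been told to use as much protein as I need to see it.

I must scale the oxygenase to the lysate before comparing anything. At 0.1 mg per mg, my reference dose is 0.6 mg, so each sample gets vials at 0.15, 0.3, 0.6 and 1.2 mg, with a shared baseline of treated lysate alone.

Piling in protein would not necessarily magnify the difference. All the ferredoxin, reductase and coupling protein come from the lysate, and spare oxygenase probably holds some of them in unproductive complexes. Propene uptake could actually shrink. By 1.5 mg both samples might look lifeless, and I would wrongly conclude that iron loading was useless.

I will subtract the baseline and compare rates per milligram only along the straight, rising part of each curve. I also want mock-treated lysate with and without 1.2 mg of each sample, to see whether either drags it down.

The ratio is a tentative one from the isoprene enzyme, and mine may peak elsewhere. If the curves are flat, my next move is less oxygenase, or ferredoxin and coupling protein added mole for mole with it.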